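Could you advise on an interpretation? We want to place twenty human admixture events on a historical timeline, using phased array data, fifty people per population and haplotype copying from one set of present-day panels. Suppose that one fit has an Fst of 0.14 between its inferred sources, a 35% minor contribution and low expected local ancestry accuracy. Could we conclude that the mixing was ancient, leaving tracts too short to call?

Your argument assumes that the model sees the whole difference between the sources, although it sees them at second hand. An indirect comparison loses whatever differences the intermediaries don't share. If your panels are about equally related to both sources, even long tracts will probably be called poorly, and you could mistake a recent event for an ancient one.

In real populations, high source Fst gives little assurance of accuracy. Rst, the panel contrast, is a better though still weak guide. With F denoting Fst, average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels p, for sources a and b, and rank your twenty fits. If this one ranks high, old admixture becomes plausible. If it ranks low, suspect the donors, check whether one panel is closest to both sources, and date the event independently.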